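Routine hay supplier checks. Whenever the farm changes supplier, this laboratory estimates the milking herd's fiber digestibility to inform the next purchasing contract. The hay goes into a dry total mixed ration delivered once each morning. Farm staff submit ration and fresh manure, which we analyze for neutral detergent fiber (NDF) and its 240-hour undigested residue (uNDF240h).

1. Request manure from 8 hours after feeding, or average 12- and 24-hour samples, over three days. Manure uNDF240h and calculated digestibility tend to dip at 0–4 hours and peak near 12, so convenient visits can misrank suppliers.
2. Calculate digestibility (%) as 100 × [1 − (diet uNDF240h / manure uNDF240h) × (manure NDF / diet NDF)], using dry matter concentrations so that moisture cannot interfere.
3. Check several cows against round-the-clock composites, because these timings have limited support. Reschedule if the differences consistently run one way.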